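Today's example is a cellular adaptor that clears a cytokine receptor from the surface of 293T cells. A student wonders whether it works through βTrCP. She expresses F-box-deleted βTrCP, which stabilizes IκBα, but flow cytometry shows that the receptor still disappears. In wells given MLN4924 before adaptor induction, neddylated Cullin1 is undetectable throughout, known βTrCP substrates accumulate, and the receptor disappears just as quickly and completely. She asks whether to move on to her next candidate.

Most people would try the next candidate, and here they would be right. Ordinarily we would hesitate, because F-box-deleted βTrCP can rescue a control yet miss another dependent target at every tested dose. Whenever an SCF ligase remains plausible, that calls for knocking out both paralogs and restoring each separately. But look at her MLN4924 wells. βTrCP works within a ligase that needs neddylated Cullin1. She shut that machinery down independently, and receptor removal carried on undiminished. There is no hidden SCF requirement for the construct to have missed, so she can move on.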